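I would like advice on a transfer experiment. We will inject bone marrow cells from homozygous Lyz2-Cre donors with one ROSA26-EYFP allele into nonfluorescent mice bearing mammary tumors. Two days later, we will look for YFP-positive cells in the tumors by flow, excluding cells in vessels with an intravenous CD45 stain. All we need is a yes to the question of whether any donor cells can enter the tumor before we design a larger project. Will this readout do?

Yes, YFP suits that question.

This reporter causes trouble when it is expected to reveal a whole population. There is a mammary tumor model in which it labels only around half of tumor monocytes and macrophages, against almost all alveolar macrophages. Tumor neutrophils in that model, in mice with stabilized β-catenin, are only about one fifth labeled, below their share in lung. Other labs' findings are mixed, so anyone counting cells should identify them by surface markers and measure labeling in their own tumors.

You only need to show that some cells arrived. Your hosts make no YFP, and donor cells that go unseen cannot cancel the ones you clearly detect.

Process tumors from uninjected hosts alongside the others to establish autofluorescence. Gate live, single leukocytes, exclude those carrying the intravenous stain, and look for a distinct YFP-positive population that the controls lack. Go ahead with the transfer, and take such a population as your signal to start the larger project.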